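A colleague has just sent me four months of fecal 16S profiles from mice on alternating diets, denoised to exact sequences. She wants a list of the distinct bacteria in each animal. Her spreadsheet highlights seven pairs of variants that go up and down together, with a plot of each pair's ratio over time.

Above all, I must classify those sequences and search them against whole genomes of their taxa and relatives. Her plots only supply suspects, because interdependent species can hold a level ratio and strain shifts can make one genome's copies drift. Exact hits at separate loci in one genome, plus tight tracking, will mean one entry, though that proves only that they can share a cell. Good hits to different taxa, with poor cross-matches, will mean two entries whatever the plot shows. Near-identical variants lacking a common genome I'll list both ways.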